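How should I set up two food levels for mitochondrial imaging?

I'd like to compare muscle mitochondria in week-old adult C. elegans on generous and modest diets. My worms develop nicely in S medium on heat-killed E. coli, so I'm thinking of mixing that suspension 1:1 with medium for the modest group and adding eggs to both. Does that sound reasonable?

Hold off on the dilution until they're adults. Larvae in liquid can go dauer on half of a heat-killed ration that otherwise grows them well, while live food takes something like a 30- to 40-fold dilution to do that. Those figures are rules of thumb from the bench, not points on a documented curve. Restricting from eggs would first require a trial showing adults by days 3–5 on that batch at half strength. For your imaging, grow everyone on undiluted food, confirm adulthood around day 3, wash, and split them between undiluted and 1:1 suspensions.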